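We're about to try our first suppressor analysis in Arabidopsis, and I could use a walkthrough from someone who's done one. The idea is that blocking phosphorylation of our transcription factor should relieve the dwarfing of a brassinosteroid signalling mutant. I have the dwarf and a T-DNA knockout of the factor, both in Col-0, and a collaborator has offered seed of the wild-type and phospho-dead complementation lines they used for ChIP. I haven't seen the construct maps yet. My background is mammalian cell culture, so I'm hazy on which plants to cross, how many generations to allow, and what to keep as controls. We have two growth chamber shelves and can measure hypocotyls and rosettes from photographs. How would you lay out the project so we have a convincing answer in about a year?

Cross both complementation lines into the dwarf knockout background, but get the maps first. ChIP lines are usually tagged and may be overexpressed, either of which can distort suppression. Ideally, use native promoters, Col-0 knockout backgrounds and two independent, expression-matched lines per construct. Otherwise, start building untagged versions now.

- In months 1 to 3, cross dwarf pollen onto the knockout and each line.
- In months 4 to 6, confirm and self the F1s.
- In months 7 to 9, genotype about 200 F2s per cross, preselecting for the transgene. Unlinked triple homozygotes are 1 in 64.
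- In months 10 to 12, measure 30 hypocotyls and 12 rosettes per F3 line, randomizing positions, in three sowings.

Include Col-0, both singles and the double. Convincing suppression means phospho-dead lines consistently outgrow wild-type complemented dwarfs.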